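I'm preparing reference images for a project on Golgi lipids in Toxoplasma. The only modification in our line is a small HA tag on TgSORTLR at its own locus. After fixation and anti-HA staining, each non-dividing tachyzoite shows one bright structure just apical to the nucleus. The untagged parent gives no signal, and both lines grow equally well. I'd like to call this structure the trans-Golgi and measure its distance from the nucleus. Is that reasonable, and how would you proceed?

Your signal comes from a resident trans-Golgi protein expressed from its own locus, in parasites carrying no lipid probe. A bright apical spot becomes suspect when cells strongly express a tight PtdIns4P binder such as P4M, which can pile dense granule cargo into a Golgi-like vesicle cluster despite normal growth. Your line contains no such construct, so that concern does not apply.

Go ahead and label it trans-Golgi. Segment the HA and nuclear signals with consistent thresholds, measure their centre-to-centre distance in three dimensions, and summarise by replicate, keeping dividing parasites separate.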